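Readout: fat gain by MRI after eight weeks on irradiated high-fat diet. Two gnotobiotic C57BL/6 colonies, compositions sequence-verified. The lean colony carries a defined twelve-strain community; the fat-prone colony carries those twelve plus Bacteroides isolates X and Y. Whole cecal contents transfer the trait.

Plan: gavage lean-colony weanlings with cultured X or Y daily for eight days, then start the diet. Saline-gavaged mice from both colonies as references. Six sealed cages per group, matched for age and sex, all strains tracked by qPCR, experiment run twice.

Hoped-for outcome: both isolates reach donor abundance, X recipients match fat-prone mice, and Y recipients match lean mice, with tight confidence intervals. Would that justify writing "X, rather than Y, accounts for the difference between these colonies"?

The first concern is whether eight daily gavages create an exposure unlike natural carriage. A typical dose of 10⁸ to 10⁹ cells is no larger than an established Bacteroides population, which can reach 10¹⁰ per gram of contents. Gut transit takes hours, so the inoculum and its medium should clear very early in the eight-week diet. With both isolates at donor abundance, neither overdosing X nor failing to establish Y is a persuasive explanation. The Y recipients would also show that repeated bacterial gavage does not itself cause fat gain.

Next is whether X needs Y. The four groups supply the twelve strains alone, with X, with Y and with both. If X recipients match the fat-prone mice within tight intervals, little of the gap remains for Y or an interaction to explain. X might act by shifting the resident strains, but that would be its mechanism and would leave the attribution intact.

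Timing deserves more thought, because fat-prone mice encounter both isolates from birth, whereas recipients acquire them at weaning. Y could have an early-life effect that this design misses. That would matter if X fell short, but here X would reproduce the whole difference without early exposure, and mice with lifelong Y as well would gain no more. Genetic drift between colonies is similarly answered by producing the trait in lean-colony animals.

Finally, sealed cages and strain-specific tracking address cross-contamination, while six cages per group and a repeat experiment make a chance cage effect unlikely. Tight intervals would make the matches informative, beyond a mere absence of significance.

The hoped-for outcome would therefore justify writing that X, rather than Y, accounts for the difference in fat gain between these colonies on this diet. I recommend proceeding as planned.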